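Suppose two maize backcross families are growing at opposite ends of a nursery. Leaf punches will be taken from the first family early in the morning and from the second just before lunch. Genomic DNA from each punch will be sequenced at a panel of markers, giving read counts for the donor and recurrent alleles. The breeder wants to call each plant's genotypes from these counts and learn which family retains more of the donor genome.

Call the genotypes in the ordinary way. Filter out poor reads and markers that map unreliably or favour the reference allele. At each remaining marker, calculate the donor fraction as donor reads divided by total reads. A heterozygote should lie near one half and a recurrent homozygote near zero. Use a standard genotype caller to allow for depth and sequencing error. Each plant's donor share at these markers is then half the proportion called heterozygous.

A schedule like this would matter if the counts came from RNA and the aim were to compare regulation. In leaves of maize hybrids in the field, expressed allele ratios at hundreds of genes vary with collection order within a morning. Such comparisons need groups interleaved in time and position, with order included in the model.

Here, however, the material sequenced is genomic DNA. A plant's genotype was set at fertilisation, and neither the hour of punching nor its place in the nursery alters it. Keep the schedule and compare the families without an order term.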